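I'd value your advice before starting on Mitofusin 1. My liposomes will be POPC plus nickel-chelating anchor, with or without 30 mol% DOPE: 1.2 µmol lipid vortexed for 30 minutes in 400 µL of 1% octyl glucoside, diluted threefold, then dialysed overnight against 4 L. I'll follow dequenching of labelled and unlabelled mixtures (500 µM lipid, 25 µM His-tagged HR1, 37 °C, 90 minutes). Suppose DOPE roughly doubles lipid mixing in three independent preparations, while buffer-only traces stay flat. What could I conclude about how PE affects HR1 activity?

You could conclude that 30 mol% DOPE makes membrane-anchored HR1 about twice as effective at driving lipid mixing under these conditions. Three independent preparations make a lucky batch unlikely, and the flat buffer traces tell you that the PE liposomes aren't simply mixing on their own.

My first thought is whether leftover octyl glucoside could be helping, since detergent loosens bilayers. You start at about 34 mM, and threefold dilution takes that to 11 mM, below its critical micelle concentration of roughly 20 to 25 mM. The monomers dialyse readily, and 1.2 mL against 4 L gives about 3 µM at equilibrium. Even if you ended up with ten times that, very little would sit in the membranes, whereas destabilising them takes millimolar concentrations. Both compositions get the same dialysis, too, so detergent isn't a credible source of a twofold difference.

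Does the effect make physical sense? DOPE has a small headgroup, which creates packing defects where an amphipathic helix can insert, and it favours the negatively curved stalk through which bilayers merge. Either would push in the direction you describe, and dequenching reports their combined outcome. It also counts both hemifusion and full fusion, so lipid mixing is the right name for what you measure.

I'd go ahead as planned and, given those traces, report that PE roughly doubles HR1-mediated lipid mixing.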